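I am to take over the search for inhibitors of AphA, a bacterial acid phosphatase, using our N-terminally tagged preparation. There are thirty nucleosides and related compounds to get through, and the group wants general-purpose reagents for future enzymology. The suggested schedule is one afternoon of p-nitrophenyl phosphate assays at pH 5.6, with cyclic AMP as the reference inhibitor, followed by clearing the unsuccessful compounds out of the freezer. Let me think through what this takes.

Cyclic AMP is a sound reference, as it inhibits N-terminally tagged AphA at both pH 5.6 and pH 8. But it can't vouch for thirty other ligands. On the related enzyme Hel, that very molecule stimulates in acid and inhibits at pH 8. I don't know whether any of mine will switch on AphA, and since our future buffers are undecided, I should look before emptying the freezer.

So I'll double the assays. One set goes in 50 mM acetate at pH 5.6 with 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100, and for the other I'll try Tris at pH 8. Both get 15 nM enzyme, 1 mM substrate and 100 µM compound. Timed 60 µL aliquots go into 100 µL of 3 M NaOH so the 405 nm readings are comparable.

After removing the enzyme-free background, I'll normalise each linear rate to its own no-compound control. Slow alkaline wells get extra time. Anything that reliably inhibits in either set stays in the freezer, to be confirmed in whichever buffer we adopt.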